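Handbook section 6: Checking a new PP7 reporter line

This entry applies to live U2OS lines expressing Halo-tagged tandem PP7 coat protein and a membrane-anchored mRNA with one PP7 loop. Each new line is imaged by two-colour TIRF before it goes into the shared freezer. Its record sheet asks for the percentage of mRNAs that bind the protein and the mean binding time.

1. Film dwell at intervals of 0.3 s or less with 1 nM ligand. Despite nanomolar affinity, visits average only about 3.6 s, so slow imaging misses most.
2. Fit on times with minimal gap bridging, because returning signal is usually another molecule.
3. Treat signal loss as dissociation once dwell proves insensitive to laser power and shorter on a weakened loop.
4. Score recruitment separately with 100 nM ligand, every 2 s for 5 min. Count mRNAs with any visit of at least 8 s, because requiring continuous binding rejects functional reporters.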